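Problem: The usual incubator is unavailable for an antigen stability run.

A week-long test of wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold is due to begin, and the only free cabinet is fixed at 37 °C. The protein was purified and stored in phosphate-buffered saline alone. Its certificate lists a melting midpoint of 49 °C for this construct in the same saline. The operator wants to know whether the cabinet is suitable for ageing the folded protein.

Diagnosis: A quoted midpoint can mislead when the sample contains a detergent that was missing from the original measurement. In 0.75% CHAPS, this construct melts at roughly 37 °C and should be aged near 25 °C. That drop is not conclusively due to CHAPS, and other protein and detergent pairs shift up or down, so each needs its own melting curve.

This sample contains no detergent, and both its construct and its buffer match the certificate. The 49 °C value applies as written.

Action: Use the 37 °C cabinet. It provides a 12 °C margin, in line with the usual 10–12 °C, and a simple two-state estimate puts the unfolded share on the order of 1%. Moving to 25 °C would needlessly slow the test.

Seal the aliquots against evaporation and keep reference material at −70 °C. Withdraw samples at the start and after one, three and seven days, then express their receptor binding relative to the reference. As in any run, reconsider the temperature if binding drops early.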